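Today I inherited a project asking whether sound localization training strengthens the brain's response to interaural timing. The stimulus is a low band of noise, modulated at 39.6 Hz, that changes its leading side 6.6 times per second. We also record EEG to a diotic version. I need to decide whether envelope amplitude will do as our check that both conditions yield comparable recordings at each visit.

The ratio of those rates is exactly six, which puts a harmonic of the side-change response in my envelope bin. It could lift the 39.6 Hz amplitude above the diotic value, despite the dip that isolated phase changes can cause. I might mistake that for better recording quality.

I will double the modulation to 79.2 Hz and keep the switch rate, since little harmonic energy should remain that high. Support for this is limited and comes from tones, so with our noise I will first check that 72.6 and 85.8 Hz stay near background.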